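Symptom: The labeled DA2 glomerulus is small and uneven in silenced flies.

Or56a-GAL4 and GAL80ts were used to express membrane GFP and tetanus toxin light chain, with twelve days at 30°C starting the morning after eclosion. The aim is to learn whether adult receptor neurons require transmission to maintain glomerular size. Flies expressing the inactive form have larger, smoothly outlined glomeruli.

Possible cause: The toxin may have damaged the axons. Early adulthood and heavy expression both increase this risk. Normal inactive controls are expected whether the shrinkage reflects injury or lost transmission, so they cannot decide between them.

Check: Hide the genotype labels and examine the axons for beading, fragmentation and disappearance.

Remedy: Repeat with the smallest effective dose. Maintain flies at 17°C until about eight days after eclosion, even though expression was already restricted to adults. Follow with approximately four days at 27.5°C, then dissect. Match the controls to this timetable and compare raw DA2 volumes, because normalizing within genotype would erase a baseline change.

If the problem persists: Start later, lower the temperature or shorten the shift. Support for these settings is limited to one receptor neuron class, and some injury may remain.

Before accepting the fix: Image projection neuron responses to geosmin to establish that output is still blocked. Otherwise, a restored volume could just mean restored transmission. Conclusions will not extend to newly eclosed flies.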